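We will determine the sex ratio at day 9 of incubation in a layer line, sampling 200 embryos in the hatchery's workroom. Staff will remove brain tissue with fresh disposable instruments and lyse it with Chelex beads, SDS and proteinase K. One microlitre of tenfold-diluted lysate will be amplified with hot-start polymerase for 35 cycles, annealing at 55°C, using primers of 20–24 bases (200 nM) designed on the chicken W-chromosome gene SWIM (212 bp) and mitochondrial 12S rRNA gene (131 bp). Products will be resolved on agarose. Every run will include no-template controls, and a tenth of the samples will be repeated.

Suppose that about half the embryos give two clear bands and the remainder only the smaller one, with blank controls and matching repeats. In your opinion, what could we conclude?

Female chickens are ZW and males ZZ, so the 212 bp SWIM product marks females, while the 131 bp mitochondrial product confirms that a lysate supports amplification.

Stray DNA is a natural thought in a hatchery workroom. Humans have no W chromosome, however, so handlers should not produce the SWIM band, and any extra 12S product would not alter a call in a working lysate. Dust from female chicks could carry SWIM, but it would be a trace beside the DNA in a piece of brain, and it is diluted further before PCR. Contamination sufficient to matter would tend to give faint, erratic upper bands, positive blanks or discordant repeats. Fresh instruments and the clean results described make it very unlikely.

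The embryos with two bands can therefore be scored as female and those with only the smaller band as male. The sex ratio at day 9 is consistent with 1:1. With 200 embryos, the 95% confidence interval on the proportion of females is roughly seven percentage points either side.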